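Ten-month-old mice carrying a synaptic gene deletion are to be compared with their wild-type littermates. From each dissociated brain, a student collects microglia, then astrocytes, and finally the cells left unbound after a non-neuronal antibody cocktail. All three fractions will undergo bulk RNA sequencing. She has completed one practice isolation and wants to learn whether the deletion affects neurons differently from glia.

Suppose E endothelial cells enter the last column and a proportion p are captured. Then E(1 − p) join the neurons. Neither glial selection targets endothelium, so E can be large, and purity depends heavily on p. Oligodendrocytes obey the same arithmetic. Good capture can give 90% purity or higher, but capture is inconsistent among laboratories, so merely collecting the leftovers guarantees little.

Because PCR approximately doubles its product each cycle, relative endothelial signal scales as 2^(−D), where D = Ct(Cldn5) − Ct(Map2). Measure D in the practice fraction, along with its equivalent for Olig2.

Strong endothelial signal means p must rise. Supply a second label by pipetting about 10 µL of CD31 MicroBeads in with the anti-biotin beads. This remedy has little quantitative backing, so compare treated and untreated portions of one suspension. A three-cycle rise in D would mean about eightfold less signal. Strong Olig2 instead suggests trying anti-O4 beads before cocktail labeling.

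Depletion cannot add neurons, and they may be far scarcer than either glial population. Count them and measure their RNA. If it misses the roughly 100 ng standard input, use one low-input protocol for all three fractions.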